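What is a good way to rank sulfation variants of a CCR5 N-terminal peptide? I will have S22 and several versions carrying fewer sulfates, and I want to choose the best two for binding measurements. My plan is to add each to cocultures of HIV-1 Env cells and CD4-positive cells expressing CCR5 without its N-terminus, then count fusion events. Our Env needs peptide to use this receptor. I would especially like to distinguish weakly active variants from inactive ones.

Settle the incubation with S22 before using your variants, because separating weak from inactive peptides takes a good signal above background.

The obvious choice is direct coculture at 37°C. For one Env at least, that yields severalfold less fusion than first holding the cells at 27°C with S22 present. If yours behaves similarly, weak variants could disappear into the background. Pairing a batch of cells in the cool and dispensing peptides shortly before warming is no solution. With that Env, S22 supplied for just the last half hour performs about like no hold, because the gain depends on time with peptide.

1. Put S22 in pilot wells so that it reaches 200 μM as you combine the two cell types.
2. Leave it present for 2 h at 27°C, then incubate for 2 h at 37°C.
3. Run a second plate directly at 37°C with the same S22 dose.
4. Include no-peptide wells on each plate, and intact-CCR5 targets as a reference.
5. Subtract each plate's own no-peptide background and compare the schedules. Keep the hold if it clearly raises peptide-dependent fusion, and drop it if it does not.
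6. Test all variants at matched concentrations on the chosen schedule, with S22 and no-peptide wells on every plate. Dispense the peptides before the cells so that each is present from first contact.
7. Rank the variants by background-subtracted fusion relative to S22, and titrate any that tie near the top.

The pilot matters because the gain is not universal, and rescue close to the intact receptor may need plenty of truncated CCR5. Your ranking will describe fusion under the schedule you chose, while the binding work will address affinity. Take forward the two variants that rank highest when every peptide has had equal time with the cells.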